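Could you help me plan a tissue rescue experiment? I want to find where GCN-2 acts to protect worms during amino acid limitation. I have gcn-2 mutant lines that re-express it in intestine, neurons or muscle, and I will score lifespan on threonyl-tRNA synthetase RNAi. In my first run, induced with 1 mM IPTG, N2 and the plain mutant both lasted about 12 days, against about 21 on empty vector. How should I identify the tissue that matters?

First weaken the RNAi until N2 outlives the plain mutant, because at present there is no defect for a transgene to rescue. N2 is losing over 40% of its lifespan, a stress that may exceed anything GCN-2 can buffer. Every tissue could look irrelevant.

Pilot those two strains from late L4 with cultures induced at 0.1, 0.25 and 1 mM IPTG. Use one induction time and bacterial density, and lower the plate IPTG to match. Seek a loss of about 15–20% in N2. That is only a rough guide, and a potent clone may need less than any of these doses, so confirm that the gap repeats.

Then run the three rescue lines beside both reference strains, each on RNAi and equally induced empty vector. Check by qRT-PCR that knockdown is comparable, since transgenes can alter RNAi efficiency. Calculate 1 − (RNAi mean lifespan / vector mean lifespan) for each line. Expression in a tissue is sufficient if it brings that loss back toward N2's and improves survival over the plain mutant by log-rank test.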